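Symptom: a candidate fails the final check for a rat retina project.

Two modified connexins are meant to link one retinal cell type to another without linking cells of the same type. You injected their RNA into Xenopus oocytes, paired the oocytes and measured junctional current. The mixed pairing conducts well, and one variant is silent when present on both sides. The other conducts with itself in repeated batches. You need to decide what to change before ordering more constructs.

Keep both constructs and retest them in mammalian cells. A connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells or animals, so mutating it now could spoil a usable pair. The cause is unknown. The evidence comes from one variant, and yours may behave differently.

1. Transfect separate HEK293FT populations with green or far-red fusions, then plate them together. Pair each variant with itself, its partner, Cx36 and Cx43, with about six replicates each.

2. Check membrane localization, since failed trafficking also gives negatives.

3. Run flow cytometry, excluding doublets. Cells internalize docked junctions and gain their neighbour's colour, so calculate 100 × dual-labelled cells / transfected cells. Compare with your own known incompatible pairs. Expect a few percent without docking and roughly 12–25% with it.

4. Dual-patch about ten pairs per condition in cells lacking Cx43 and Cx45, because native coupling can hide added current. Hold at −45 mV and step one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

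5. Let these results decide. Proceed if the partners couple and both self-pairings stay at background, with uncertainty narrow enough to exclude a leak that would matter in the retina. Redesign if unwanted coupling persists. The oocyte traces remain useful for gating and rectification.

6. In rats, express each variant alone in both cell types. Compare physiology and behaviour with untreated animals and animals given the intended pair. Only the intended pair should have an effect.

Indirect readouts can miss weak coupling. If that would confound your work, record from neighbouring neurons carrying the same variant. These docking tests also cannot exclude coassembly with the retina's own Cx36.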